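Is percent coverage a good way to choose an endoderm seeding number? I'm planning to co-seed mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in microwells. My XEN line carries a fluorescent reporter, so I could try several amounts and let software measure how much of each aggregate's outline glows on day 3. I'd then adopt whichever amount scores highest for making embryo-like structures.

A fully fluorescent outline can surround ES alone. Given too many XEN cells, the ES cluster can be wrapped up with TS left outside, so your top score could go to a dose that spoils the structures. XEN probably outcompetes TS by sticking to ES more strongly, though that explanation is unproven and its softness may matter too.

Begin with four to five XEN per microwell, alongside five to six ES and roughly fourteen TS. That usually covers both compartments.

Not every lab gets the same result, and the dose where trouble becomes frequent is unclear, so run five against ten XEN yourself. Keep the other inputs fixed and do it three times. On days 1 and 3, stain for Oct4, Tfap2c and Gata4, and classify about 100 aggregates per dose by ES–TS contact, coverage and overall form. You want one compartment of each, touching, under a single XEN layer.

If ten keeps shutting out more TS, choose five, testing doses in between if coats stay incomplete. Otherwise, adopt ten only for a repeatable increase in correct structures.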